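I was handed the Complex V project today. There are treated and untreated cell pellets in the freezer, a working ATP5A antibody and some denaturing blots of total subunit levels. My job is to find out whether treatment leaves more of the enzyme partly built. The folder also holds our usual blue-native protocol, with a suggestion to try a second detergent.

I need any free F1 to have come from the cells. Coomassie G-250 can knock it off Fo, imitating poor assembly, and a second detergent would leave that dye in place. So I will start with high-resolution clear-native PAGE, keeping everything Coomassie-free and adding 0.05% deoxycholate plus 0.02% dodecyl maltoside to the cathode buffer for charge. My rough measure will be holoenzyme divided by whole-lane ATP5A. The dye effect is inconsistent and poorly quantified, so one aliquot will go on a blue gel purely to see whether extra F1 appears.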